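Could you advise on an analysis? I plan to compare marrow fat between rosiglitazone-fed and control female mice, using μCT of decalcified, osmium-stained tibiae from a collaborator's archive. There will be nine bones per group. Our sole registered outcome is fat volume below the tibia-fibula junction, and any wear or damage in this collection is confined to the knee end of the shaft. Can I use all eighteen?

Yes. Damage at that end matters when the cortex is ruptured and you want proximal or total fat, because both then read low and a treatment effect can be missed. Your only outcome lies below the junction, where proximally ruptured tibiae show no detectable loss. Dropping bones would cost precision for no demonstrated benefit.

Locate the junction in each coded scan, confirming as you go that the wall below it is continuous. Segment the distal fat with one threshold, label the result as distal, and run your planned comparison on all eighteen bones.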